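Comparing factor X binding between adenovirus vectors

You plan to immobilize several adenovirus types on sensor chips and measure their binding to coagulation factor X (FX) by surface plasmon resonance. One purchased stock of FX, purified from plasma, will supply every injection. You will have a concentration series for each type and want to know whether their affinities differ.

A shared stock does not guarantee a fair comparison. Plasma-derived FX can carry traces of protease activity, attributed to factor Xa, and can disturb measurements on certain immobilized types. Clean curves on one type therefore do not clear it for another. This has been reported only in passing, for species C viruses and one supplier, and the affected types and the size and direction of the error are not established. Proteolysis by Xa is one possible cause, as are another protease and aggregated or degraded FX.

1. Split the stock. Incubate one portion with 125 µM final GGACK, an irreversible Xa inhibitor, for 30 minutes on ice. Mock-treat the other, because the treatment's benefit and its effect on binding are not established.
2. Dialyze the portions separately, and the vectors too, at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Measure FX concentrations at 280 nm.
3. Immobilize about 300–5,000 response units of particles on a CM5 chip, with fresh surfaces of every type for each portion.
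4. Run in dialysis buffer containing 0.1% bovine serum albumin and 0.05% polysorbate 20. Inject four FX concentrations, one in duplicate, at 50 µL/min.
5. Regenerate for 2 minutes with 3 mM EDTA replacing calcium and magnesium, then re-equilibrate for 1 minute.
6. Double-reference and fit globally to a 1:1 model. Withhold constants for curves that do not fit.

Now compare repeated injections of both portions on each type. Stable, matching curves mean the stock shows no problem there. Stable curves that disagree leave that affinity unsettled, since treatment might have removed an artifact or changed the FX. If both portions misbehave, examine residual protease activity, aggregation and the surface before trusting any affinity. If only treated FX behaves, use it for all vectors and repeat any comparisons made without it.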